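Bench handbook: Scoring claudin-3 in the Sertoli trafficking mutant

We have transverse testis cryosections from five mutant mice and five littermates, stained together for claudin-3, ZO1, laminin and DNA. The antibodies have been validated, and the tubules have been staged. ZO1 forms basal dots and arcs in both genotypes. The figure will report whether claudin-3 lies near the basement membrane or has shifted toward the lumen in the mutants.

Most people would start by measuring signal position on the existing sections, and that is correct here. Sections mislead when used to judge whether the junctional mesh is continuous, because intact and fragmented meshes can look alike edge-on. That question needs whole-mount surface views. This figure concerns basal versus adluminal position, which a cross-section displays directly.

1. Choose nearly round tubule profiles, because oblique cuts distort distances across the epithelium.
2. Match stages between genotypes, because claudin-3 expression varies through the cycle.
3. Image all slides with identical settings and code the files, so that neither brightness nor expectation biases the scoring.
4. Draw evenly spaced lines from the laminin boundary to the lumen and record claudin-3 intensity along each. This samples the whole epithelial height.
5. Divide each distance by that height, and retain the raw distances too, because germ cell loss can thin the epithelium.
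6. Average within each mouse before comparing genotypes, because the animal is the independent unit.
7. Report claudin-3 as basal or displaced toward the lumen, since position is what you measured.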